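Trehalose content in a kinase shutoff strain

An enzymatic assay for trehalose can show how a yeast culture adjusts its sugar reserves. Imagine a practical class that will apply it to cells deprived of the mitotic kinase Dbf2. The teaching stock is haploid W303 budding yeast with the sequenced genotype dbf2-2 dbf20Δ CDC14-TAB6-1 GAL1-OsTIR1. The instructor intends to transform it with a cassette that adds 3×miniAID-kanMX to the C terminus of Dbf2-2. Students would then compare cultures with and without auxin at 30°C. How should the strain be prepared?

Transform the cassette straight into the teaching stock and select on G418 at 25°C. No preparatory cross is needed.

Direct tagging does fail in W303 dbf2-2 dbf20Δ cells with ordinary CDC14. There, a C-terminal miniAID degron kills even when uninduced, chiefly because too little Cdc14 phosphatase escapes the nucleolus to drive mitotic exit. The teaching stock, however, already has CDC14-TAB6-1, a dominant allele that weakens Cdc14 anchoring. With it, cells bearing three repeats grow efficiently and still stop proliferating on galactose plus auxin.

The remaining work is that of any degron construction. Sequence the tagged locus. Spot clones and the untagged stock at 30°C on glucose and on 2% raffinose plus 1% galactose, each with and without 0.1–0.25 mM indoleacetic acid (auxin). Keep clones that fail only on galactose plus auxin, where the stock should grow. Choose the sampling time from a western blot of Dbf2-2 loss.

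Use the same stock as the untagged trehalose control, so that all cultures share its altered Cdc14 regulation, and build the class strain as the instructor planned.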